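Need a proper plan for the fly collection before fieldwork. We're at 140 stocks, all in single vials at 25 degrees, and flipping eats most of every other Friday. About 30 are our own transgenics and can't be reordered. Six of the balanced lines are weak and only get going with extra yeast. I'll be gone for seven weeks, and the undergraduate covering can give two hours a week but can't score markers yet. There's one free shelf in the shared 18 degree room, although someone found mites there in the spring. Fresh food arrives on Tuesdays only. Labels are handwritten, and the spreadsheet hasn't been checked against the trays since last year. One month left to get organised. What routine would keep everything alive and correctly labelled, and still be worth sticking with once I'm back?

I'd keep the healthy stocks at 18°C on a staggered four-week cycle, with backups of the vulnerable lines elsewhere.

1. This week, reconcile trays with the spreadsheet, check markers and discard unwanted stocks you can reorder. Print labels with ID, genotype and tray colour.

2. Inspect the 18°C room for mites, clean the shelf with 70% ethanol, and use dense plugs and mite paper. If mites persist, borrow incubator space.

3. In week two, duplicate the 30 transgenics and six weak lines. Keep both sets of weak lines at 25°C, yeasted and flipped fortnightly. House the transgenic backups in another lab, ideally at 18°C.

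4. Divide the healthy stocks and backups into four colour groups, moving them to 18°C once larvae appear. Flip one group each Wednesday, after the food delivery. Including weak lines, that's about 50 vials weekly, which should fit two hours.

5. Have the student run the last two sessions while you watch. They should flip one stock at a time, transfer its label immediately and keep the old vial, marked with its ID, for one cycle. No scoring is needed. Name a fly colleague to call about mites or vials without larvae.

6. When you return, check markers on the balanced lines and keep the same rota, auditing the spreadsheet twice a year.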